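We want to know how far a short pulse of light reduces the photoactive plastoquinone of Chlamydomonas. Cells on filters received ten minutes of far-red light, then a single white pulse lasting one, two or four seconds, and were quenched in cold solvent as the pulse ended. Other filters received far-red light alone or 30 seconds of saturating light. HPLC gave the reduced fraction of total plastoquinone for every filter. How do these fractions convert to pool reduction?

Let a be the photoactive share of total plastoquinone, x its reduced fraction, and s stored plastoquinol as a share of the total. HPLC measures F = s + ax. The references give F_ox = s and F_red = s + a, so x = (F − F_ox)/(F_red − F_ox), provided s stays constant.

Minutes of illumination can push F above F_red, probably because exchange with storage raises s. These pulses last four seconds at most, far less than the reference itself, leaving no time for appreciable exchange. Report F with both references, and read 100x as percent photoactive pool reduction, as usual.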